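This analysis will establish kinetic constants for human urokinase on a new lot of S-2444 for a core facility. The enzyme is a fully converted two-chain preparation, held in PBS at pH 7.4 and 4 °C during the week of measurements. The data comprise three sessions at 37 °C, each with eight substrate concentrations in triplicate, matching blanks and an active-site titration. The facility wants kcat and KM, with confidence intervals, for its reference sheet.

Storage inflates urokinase rates when a stock contains single-chain precursor that active enzyme can cleave after residue 158, which apparently occurs even in K158E. Measurements of zymogen activity therefore call for benzamidine during storage and its removal just before use. The present material is already entirely two-chain, leaving no precursor to activate. The data will be analyzed as collected by standard steady-state methods.

1. Initial slopes will be fitted over the linear portion of each trace, before about a tenth of the substrate has been consumed. Wells will be excluded only for recorded faults such as bubbles or dispensing failures.
2. The matching blank slope will be subtracted. Absorbance at 405 nm will be converted to product concentration using the molar absorptivity of p-nitroaniline and the optical path length.
3. Each rate v will be divided by the active enzyme concentration E from that session's titration. This accounts for any ordinary loss of enzyme through adsorption or denaturation.
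4. Each session will be fitted by nonlinear regression to v / E = kcat × S / (KM + S), where S is the substrate concentration. Starting values will be 8.5 per second and 44 µM.
5. Residuals will be inspected against substrate concentration, and weighting will be applied if scatter grows with rate. If the concentrations fail to bracket the fitted KM, the constants will be flagged as poorly determined.
6. The three session estimates will be averaged on a logarithmic scale, with 95% confidence intervals based on the t distribution. Wells within a session will count as technical replicates.

The reference sheet will list kcat, KM and their ratio, together with the buffer, temperature and substrate lot. The intervals will be described as reflecting variation between sessions for one enzyme preparation.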